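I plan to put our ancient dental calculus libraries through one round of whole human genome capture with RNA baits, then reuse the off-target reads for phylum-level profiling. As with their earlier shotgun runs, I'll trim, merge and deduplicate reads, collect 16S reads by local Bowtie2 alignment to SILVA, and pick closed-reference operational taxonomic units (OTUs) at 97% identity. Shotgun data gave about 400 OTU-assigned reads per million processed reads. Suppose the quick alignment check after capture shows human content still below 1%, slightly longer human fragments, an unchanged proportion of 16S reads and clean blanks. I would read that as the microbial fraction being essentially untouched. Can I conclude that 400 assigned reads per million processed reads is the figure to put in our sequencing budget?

The budget figure is the product of two things: the fraction of reads collected as 16S, and the fraction of those that receive an OTU. The proposed check measures only the first.

Some concerns can be dismissed. Human reads below 1% cannot appreciably dilute the microbes, and clean blanks argue against substantial reagent contamination. Extra amplification may raise duplication and hence the raw sequencing needed, although a rate per deduplicated read already excludes those duplicates.

The unchanged 16S proportion is less reassuring than it looks. Local Bowtie2 alignment accepts a matching stretch and clips the rest, whereas closed-reference picking requires 97% identity over most or all of the read. A read can pass the first test and fail the second, so the same 16S count can conceal a different assigned yield.

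Is there reason to think the reads have changed? The longer human fragments may simply reflect better hybridisation to the baits, but the microbial reads also survived hybridisation, washing, clean-up and reamplification. They may have been selected by length or GC content, and human ribosomal baits could favour conserved stretches of 16S. At ancient fragment lengths, small changes matter: a 60-base read tolerates one mismatch at 97%, while a 70-base read tolerates two. Longer reads also dilute terminal damage, which could improve assignment, though they may span more sequence that differs from the references. Neither the size nor the direction of the net change follows from the check, and it would not show that the microbial fraction is untouched.

I would therefore not accept 400 per million yet. Run the post-capture check reads through the complete OTU pipeline, where a million processed reads should fix the rate to about 10%, and budget from that measured yield, converted to raw reads using the post-capture processing losses.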